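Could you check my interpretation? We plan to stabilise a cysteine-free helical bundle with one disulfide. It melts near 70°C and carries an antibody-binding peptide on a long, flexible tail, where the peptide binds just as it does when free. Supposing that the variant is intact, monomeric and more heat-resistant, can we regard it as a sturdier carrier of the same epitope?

Mispairing with existing cysteines is no concern, as you have none.

You are judging a binder by its fold, which misleads when function needs something further. In Hydra, for instance, gadolinium increases engulfing cups without detectably increasing filled vesicles, possibly because cups stall. For a motif grafted between helices, the further need is probably exact helix alignment, and a distant disulfide can improve affinity over tenfold even in a stable parent. There I would test several locations, including the helices' far ends.

Your peptide, however, needs no positioning by the bundle. It binds equally well alone, and a floppy tail cannot transmit a shift in helix angle. Accept the usual interpretation, and use the variant at your normal concentrations.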